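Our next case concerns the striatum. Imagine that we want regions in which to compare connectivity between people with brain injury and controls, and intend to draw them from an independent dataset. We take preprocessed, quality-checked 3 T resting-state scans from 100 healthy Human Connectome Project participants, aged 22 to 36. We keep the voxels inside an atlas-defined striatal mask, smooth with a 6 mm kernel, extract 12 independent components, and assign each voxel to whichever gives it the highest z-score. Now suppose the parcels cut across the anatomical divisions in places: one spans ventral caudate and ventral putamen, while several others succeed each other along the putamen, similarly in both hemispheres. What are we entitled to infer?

Your method groups voxels by shared fluctuations, so there is no reason for it to respect the caudate–putamen boundary. The internal capsule divides what is functionally related tissue, the two nuclei meet ventrally around the accumbens, and cortical inputs change progressively along the putamen. The pattern you describe fits that organisation.

One concern is that asking for 12 components dictates the result. It does set the granularity: eight would probably merge some parcels and twenty would split them. Assigning each voxel to one winner also turns gradients into sharp borders. But choosing 12 does not specify which voxels belong together, and to undermine your purpose, the groupings would have to be largely noise. That is unlikely with 100 participants, each contributing a thousand or more time points, and with similar, anatomically sensible arrangements on both sides.

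The other concern is whether smoothing uses up the available resolution. The two striata total roughly 20 cubic centimetres, so 12 bilateral parcels would average about 0.8 cubic centimetres per side, or 9 to 10 mm across. A 6 mm kernel, taken as full width at half maximum, has a standard deviation of about 2.5 mm. It will blur borders and may contribute to the ventral bridge, but its weight at 10 mm is negligible, and a putamen roughly 40 mm long has room for several distinguishable territories. Much finer parcellation would be harder to defend.

You can infer that striatal resting activity in healthy young adults is organised in a broadly symmetrical way that only partly follows gross anatomy. These parcels are reasonable regions for your patient comparison, defined independently of the group difference you will test. You cannot infer that the striatum has exactly 12 natural units, or that their borders are sharp.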